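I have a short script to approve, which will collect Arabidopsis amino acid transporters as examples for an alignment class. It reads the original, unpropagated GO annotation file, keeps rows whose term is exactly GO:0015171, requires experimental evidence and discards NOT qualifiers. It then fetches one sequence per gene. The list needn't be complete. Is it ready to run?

Unreliable electronic annotations are the obvious fear, but the evidence filter excludes them.

Selecting by an ontology category makes me think of inherited errors, where a bad parent link mislabels correctly described items. In the 2025-03-16 release, glutamate-gated ion channels (GO:0004970) fall under this very term. Anyone collecting its is_a descendants needs to check their definitions and prune that branch.

For the channels to enter that way, something has to follow the link. This script matches one identifier, and its input hasn't been propagated. A protein annotated only to GO:0004970 simply won't match. I'll miss transporters recorded only under narrower terms, which is acceptable here. There is no branch to cut, so I'll run the script as written.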